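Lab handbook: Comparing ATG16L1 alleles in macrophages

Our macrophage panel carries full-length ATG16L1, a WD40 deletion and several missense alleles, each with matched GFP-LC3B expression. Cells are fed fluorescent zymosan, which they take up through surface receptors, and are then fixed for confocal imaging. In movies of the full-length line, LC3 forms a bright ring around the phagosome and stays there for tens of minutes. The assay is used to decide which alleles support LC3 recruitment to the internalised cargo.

The overlap in a fixed image is roughly the arrival rate multiplied by the residence time. When encounters are brief, as they probably are for IL-10RB, bafilomycin A1 pretreatment is needed to reveal them. These rings last tens of minutes, so ordinary fixation catches them. Leave bafilomycin out. It would also suppress this signal, because LC3-associated phagocytosis requires the V-ATPase, although WD40 dependence alone would not tell you that.

1. Run full-length and deletion controls every time, because they define the scale.
2. Spin zymosan onto the cells and warm them to 37°C, so that uptake starts together.
3. Fix the controls at 30, 45 and 60 minutes, and adopt the earliest time that separates them clearly, since rings eventually fade.
4. For each cell, divide LC3-ringed phagosomes by all phagosomes. Report the total too, so that poor uptake is not mistaken for poor recruitment.
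5. Calculate (allele − deletion)/(full-length − deletion) to compare runs. Rank nothing if the controls fail to separate, because the ratio is then unreliable.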